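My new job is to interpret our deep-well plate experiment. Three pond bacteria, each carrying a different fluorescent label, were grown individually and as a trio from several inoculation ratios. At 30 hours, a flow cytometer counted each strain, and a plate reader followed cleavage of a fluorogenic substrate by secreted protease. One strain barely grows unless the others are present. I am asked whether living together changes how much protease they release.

With such precise counts, I am tempted to multiply each by its monoculture activity per cell. But accumulated enzyme can level off with density. I could then hugely overpredict the dependent strain and call the shortfall suppression, while underpredicting any strain that declined but stayed on its plateau. What I need most is each strain's own curve.

First, I'll use initial fluorescence slopes, since fractions of substrate consumed don't add. I'll mix monoculture supernatants and confirm that the rates add, allowing for dilution. Proteases may destroy one another or act synergistically, and either would stop me here.

Second, I'll grow all three alone, including the vigorous two, to final densities covering their solo and trio counts. Starting substrate and the 30-hour harvest stay fixed.

Third, I'll raise the weak grower with graded doses of its partners' spent medium, starting around 1:40 to 1:10. I'll ultrafilter it with a cutoff well below the proteases' size and verify that the filtrate is inactive. Both donors should give one curve, or density alone doesn't determine output.

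Fourth, I'll fit V(n) = un/(K + n), where u is the plateau and K the density giving half of it, and compare a proportional fit. Saturation has only narrow support, from starch degraders, so I must test it here. Well below K, per-cell scaling would be fine.

Fifth, I'll sum the curves at each trio's counts to get P, and at monoculture counts to get S. I'll check S against the plain sum of measured monoculture rates and keep that benchmark, since it may predict just as well.

Finally, for observed rate O, I'll report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. They can partly cancel, so both matter. Calibration error also lands in O − P, and I'll be especially wary where the rescued strain is abundant.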